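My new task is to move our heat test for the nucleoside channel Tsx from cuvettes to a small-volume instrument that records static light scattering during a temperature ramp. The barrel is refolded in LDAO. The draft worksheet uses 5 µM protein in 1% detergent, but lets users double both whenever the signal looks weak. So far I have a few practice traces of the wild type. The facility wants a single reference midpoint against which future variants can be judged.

An aggregation midpoint in micelles depends on the absolute concentrations of both protein and detergent, whichever optics detect the particles. More protein alone tends to bring aggregation forward. More of both can postpone it, apparently because detergent protection wins out, even when most micelles are already empty. So the worksheet's permission to double everything could make an ordinary variant look improved.

I need to map this on the new instrument before setting a reference.

1. I will fill one row with 5, 10, 15, 20 and 25 µM Tsx, keeping LDAO at 1%, or about 43 mM.
2. A second row will stay near 8,600:1, with 2.5, 5, 7.5, 10 and 20 µM Tsx and 0.2% LDAO for each micromolar of protein. The first row cannot substitute for this one, since their slopes may have opposite signs.
3. I will check spare portions for oligomers and take circular dichroism spectra before any heating.
4. Fresh loads of both rows, with matching detergent blanks, will run at 0.5, 1, 2 and 5°C/min.
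5. After checking that the detector has not saturated, I will fit S(T) = S0 + ΔS/[1 + exp((Tm − T)/w)] for starting signal S0, increase ΔS, midpoint Tm and width w. Samples without a transition stay unassigned.
6. I will plot Tm against concentration and ramp speed, then take the lowest protein level that is well folded, gives a clear and complete curve, and lies where the trends are linear.
7. I will verify that setting with separate refoldings and a 215 nm circular dichroism melt, which may read somewhat higher. Both midpoints are only apparent values.

Support for the upward trend is slim beyond one system, so the second row must establish it for Tsx. The final worksheet will specify one protein concentration, one LDAO concentration and one ramp. Anyone who changes any of them must rerun the wild type alongside.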